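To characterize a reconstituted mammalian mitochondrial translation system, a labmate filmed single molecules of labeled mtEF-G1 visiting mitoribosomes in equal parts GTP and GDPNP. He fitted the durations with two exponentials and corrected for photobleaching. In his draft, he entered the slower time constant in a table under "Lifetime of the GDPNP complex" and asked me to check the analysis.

The heading claims more than one mixture can show. Kinetics suggest that bacterial EF-G remains ribosome-bound while replacing GDPNP with the GTP that frees it, so competing analog stretches stalls severalfold. Whether mtEF-G1 does likewise needs checking.

He should repeat the measurement at GDPNP:GTP ratios of 1:5, 1:1 and 4:1, holding their summed concentration fixed, and once without analog. Each condition needs an independently fitted slow lifetime and fraction. His heading is reasonable if only the fraction increases. If both increase, the data favor exchange, and the table must specify the ratio.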